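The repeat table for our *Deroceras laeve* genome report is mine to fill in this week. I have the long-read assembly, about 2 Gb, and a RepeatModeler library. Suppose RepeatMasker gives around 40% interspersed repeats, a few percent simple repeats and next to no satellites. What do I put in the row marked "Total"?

I should run Tandem Repeats Finder separately before entering any total. In this slug's assembly, the library workflow overlooks most tandem sequence, and the extra search adds upwards of a quarter of all assembled bases. An empty satellite row is therefore no reassurance.

I'll hardmask the interspersed repeats in a copy, search it, note my settings and merge overlapping hits. The newly found bases get their own row. Under "Total" goes the union of those hits with RepeatMasker's intervals, divided by assembly length.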